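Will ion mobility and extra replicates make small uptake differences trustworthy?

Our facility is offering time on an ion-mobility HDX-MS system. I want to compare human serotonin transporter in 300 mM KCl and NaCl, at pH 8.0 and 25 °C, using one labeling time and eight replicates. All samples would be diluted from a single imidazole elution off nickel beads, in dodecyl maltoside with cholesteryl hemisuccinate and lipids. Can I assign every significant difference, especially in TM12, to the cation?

No. Ion mobility separates overlapping peptides and replication narrows error bars, but neither removes a bias that arises in the labeling tube. In KCl, this transporter picks up more deuterium in several regions when the sample contains imidazole. In NaCl it is essentially unaffected. A shared eluate can therefore produce a highly significant difference that the cation alone would not.

TM12 is especially awkward. It is one of the affected regions, yet its intracellular part also has a true potassium-induced increase. Position cannot tell you which you are seeing.

Dialyze half the eluate against each target buffer before labeling. I would also trade the eight replicates for triplicates at two times, and include two extra samples per ion: diluted eluate, and dialyzed protein spiked with pH-matched imidazole to the same level. Diluted versus dialyzed shows how much the preparation matters. If the leading explanation is right and imidazole itself is responsible, the spiked sample should resemble the diluted one.

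Report a TM12 change as cation-dependent only when it holds between the two unspiked, dialyzed samples.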